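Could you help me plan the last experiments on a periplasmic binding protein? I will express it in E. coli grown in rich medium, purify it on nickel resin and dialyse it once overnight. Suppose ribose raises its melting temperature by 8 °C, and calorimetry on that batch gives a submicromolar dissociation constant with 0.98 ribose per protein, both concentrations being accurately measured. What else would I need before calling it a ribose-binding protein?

Those results would be enough for the assignment. Extra preparation matters when a binding protein gives a flat screen. A tight binder of a common metabolite can then show a shift only after exhaustive dialysis, perhaps because host ligand or an interfering substance was present, although the evidence for this is thin.

Your batch would have a clear shift, confirmed by an independent method. A stoichiometry of 0.98 with accurate concentrations also means that essentially all the sites are available, so further dialysis would add little.

I would finish the work as follows.

1. Keep your purification, including the single overnight dialysis.
2. Take the affinity from calorimetry, since the size of a thermal shift is a poor guide to it.
3. If you want to describe selectivity, titrate related sugars such as arabinose and xylose in the same buffer, with a sugar-into-buffer control for each.
4. Report the shift, dissociation constant and stoichiometry, along with how you measured the concentrations.

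Go ahead and assign ribose as a ligand.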